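How can you remove something important and see no difference? Cell biologists meet this when they delete AP-1, which sorts proteins leaving the Golgi, the cell's dispatch centre. Cargo can still depart on time, through tubules that apparently skip the sorting.

Virologists find that gently opened, non-replicating HIV particles make DNA without IP6, the molecule that stabilises their inner shell, possibly because residual membrane steadies it instead. In the first case, and perhaps the second, a stand-in hides the loss.

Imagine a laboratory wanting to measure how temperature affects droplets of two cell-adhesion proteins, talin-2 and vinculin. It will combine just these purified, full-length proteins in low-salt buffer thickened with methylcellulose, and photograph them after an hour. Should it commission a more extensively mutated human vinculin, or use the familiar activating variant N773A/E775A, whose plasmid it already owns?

The cheaper option takes away one mechanism and trusts that no other can cover for it. But vinculin is known to fold shut with two latches between its head and tail. The familiar variant loosens one, leaving the other as the stand-in, like those tubules. Even at room temperature, expect essentially no droplets, and hence nothing to compare.

Commission the new protein, and specify that both latches be released. That means N773A and E775A together with the tail changes K944Q, R945Q and K1061Q. Keep it full-length, since the talin-binding fragment alone makes no droplets. Establish condensation at room temperature first, trying 1–6 µM of each protein in 50 mM KCl and 0.25% methylcellulose.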